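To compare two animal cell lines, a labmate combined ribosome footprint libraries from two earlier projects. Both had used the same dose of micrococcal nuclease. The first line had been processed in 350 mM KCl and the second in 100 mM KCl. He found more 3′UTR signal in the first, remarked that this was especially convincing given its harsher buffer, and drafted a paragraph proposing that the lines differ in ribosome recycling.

Footprints from 3′UTRs are salt-tolerant and nuclease-sensitive, so their share tends to rise at 350 mM and fall as digestion increases. His harsher buffer could thus have produced the very difference he credits to recycling. Salt has to be controlled as part of the digest. He should process both lines in one buffer, titrate the enzyme, and compare 3′UTR reads over all mRNA reads where gradients and footprint lengths indicate equal digestion. Because not every lab sees this salt effect, he should also measure it by running one lysate at both concentrations.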